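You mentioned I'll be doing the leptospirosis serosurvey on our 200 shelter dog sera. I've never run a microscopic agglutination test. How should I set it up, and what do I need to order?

For a single batch of 200 sera, I'd send them to a leptospirosis reference lab or ask to run them there. The MAT needs live cultures, weekly subculturing and a practiced eye, so setting up takes a few months. Doing it in-house makes sense if testing will continue.

In that case, get BSL-2 approval and access to a biosafety cabinet, a 28 to 30 °C incubator and a darkfield microscope with a long working distance 10x objective. Then order the following:

- Get authenticated strains and matching antisera from the reference lab. A usual dog panel covers Canicola, Icterohaemorrhagiae, Grippotyphosa, Pomona, Bratislava, Autumnalis and Hardjo, adjusted for your region.
- Buy EMJH base and enrichment, screw-cap culture tubes and a bacterial counting chamber.
- Stock up on PBS, flat-bottomed 96-well plates, slides, filter tips and negative dog serum.

Use cultures four to eight days old, at about 2 × 10^8 leptospires per mL, and reject any that are clumped, sluggish or contaminated. Mix 50 µL of serum diluted 1:50 with 50 µL of each culture, giving a final 1:100, and incubate for two hours at 30 °C. Include positive antiserum, negative serum and a PBS control for every strain in each run.

A well is positive when at least half the leptospires have agglutinated. Judge this by how many remain free compared with the PBS control, which is more reliable than looking at clumps. Titrate reactors twofold from 1:100 to 1:12,800, going further if needed. Before starting the survey, read about 20 known sera blind alongside an experienced reader.

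Fix your cutoff beforehand. I'd report prevalence at 1:100 and list titers of 1:800 or more separately. Cross-reactions mean the highest titer only suggests the infecting serogroup, and seronegative dogs can still shed, so add urine PCR if that matters. Ask the shelter for vaccination and bleeding dates now, because vaccination at intake can produce high titers that look just like infection.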